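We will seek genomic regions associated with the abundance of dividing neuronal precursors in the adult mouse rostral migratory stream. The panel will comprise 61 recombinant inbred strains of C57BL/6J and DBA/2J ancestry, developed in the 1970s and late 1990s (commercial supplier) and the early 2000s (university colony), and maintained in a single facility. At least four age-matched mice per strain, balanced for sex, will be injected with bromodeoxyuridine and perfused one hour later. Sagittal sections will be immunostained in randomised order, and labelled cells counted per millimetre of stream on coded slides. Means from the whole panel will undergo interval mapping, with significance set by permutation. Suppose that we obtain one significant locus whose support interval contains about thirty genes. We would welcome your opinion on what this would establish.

This would be good evidence that inherited variation in that region influences the number of S-phase cells per millimetre of stream. It would not identify the causal gene.

Pooling strains of different vintages could mislead if the sets differed both in phenotype and, substantially, in allele frequency at that locus. That is unlikely here, because all segregate the same two parental genomes, with alleles fixed largely at random in each set. Common housing, age matching, randomised staining and coded counting also leave little room for a source effect, and permutation accounts for the genome-wide search. The roughly thirty genes are positional candidates, to be prioritised by sequence and expression before functional testing.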